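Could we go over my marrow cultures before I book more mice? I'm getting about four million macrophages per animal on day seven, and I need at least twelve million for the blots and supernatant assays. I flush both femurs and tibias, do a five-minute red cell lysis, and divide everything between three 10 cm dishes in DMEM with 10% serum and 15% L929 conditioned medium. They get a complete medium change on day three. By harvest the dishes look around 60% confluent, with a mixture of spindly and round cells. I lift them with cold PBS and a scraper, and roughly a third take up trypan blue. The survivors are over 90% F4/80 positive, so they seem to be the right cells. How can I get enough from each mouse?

My best bet is that you're discarding progenitors on day three and underfeeding the rest, then losing a third at harvest. Twelve million is realistic from those four bones, so I'd fix the culture before booking extra mice.

Many progenitors are still floating on day three, so replace the complete change with a top-up. Start in 10 ml, add 5 ml of complete differentiation medium on day three, and feed again on day five. If you must remove medium, spin it and return the cells.

Next, suspect the L929 medium, because its M-CSF content varies between batches and 60% confluence suggests weak growth. Try 25 to 30%, or recombinant M-CSF at 20 to 25 ng/ml. Count the starting marrow too. You should get roughly 30 to 60 million nucleated cells, and if you're well below that, trim less off the bone ends and flush until they are white. Seed about four to five million per dish, which usually means eight or more dishes, so they have room to expand. You can skip the lysis or shorten it to a minute, since red cells wash away later.

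For the harvest, use non-treated bacterial Petri dishes if you aren't already, as macrophages cling to tissue culture plastic. Give them 10 to 15 minutes in cold calcium- and magnesium-free PBS with 2 to 5 mM EDTA, then pipette them off, using Accutase for stubborn cells. Reaching 90% viability would alone give you about a third more live cells. You can also replate on day six into the final assay wells, then take supernatants and blot lysates from the same wells.

Split the next mouse's marrow at equal density between your current feeding, top-ups with 15% L929, and top-ups with recombinant M-CSF. If top-ups alone rescue the yield, it was the medium change, and if only recombinant works, replace your L929 batch. Should you still fall short, feed and grow until day eight or nine, then recheck F4/80.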